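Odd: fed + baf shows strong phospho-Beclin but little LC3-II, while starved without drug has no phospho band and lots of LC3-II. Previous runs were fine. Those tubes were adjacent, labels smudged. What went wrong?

The two tubes were most likely swapped. Starved cells without drug should have strong phospho-Beclin and often little LC3-II, because it is being degraded, while fed cells with bafilomycin should accumulate LC3-II. Each of your lanes looks like the other condition, and adjacent tubes with smudged labels make that easy to believe. If your site is S90, bafilomycin itself can raise it in fed cells, so don't identify the tubes by that band alone.

To check, rerun both beside known samples from a good run and probe for p62 and phospho-S6K or phospho-S6. The true starved sample should have very little phospho-S6K and lower p62, whereas the true fed + baf sample should have more of both, although bafilomycin can reduce phospho-S6K somewhat.

If you have separately labeled stock lysates, use those. A normal pattern would put the mix-up at sample preparation or loading, and you can use the new blot. If the pattern is still reversed, the swap happened at harvest or treatment, and you should repeat the experiment with its controls. Only if a fresh, clearly labeled repeat does the same would I look for a biological explanation.

Don't relabel the lanes and count them as a replicate, since that would assign identity from the result you expected. Record the suspected swap, and next time number both lid and side with an ethanol-resistant marker or use printed freezer labels.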